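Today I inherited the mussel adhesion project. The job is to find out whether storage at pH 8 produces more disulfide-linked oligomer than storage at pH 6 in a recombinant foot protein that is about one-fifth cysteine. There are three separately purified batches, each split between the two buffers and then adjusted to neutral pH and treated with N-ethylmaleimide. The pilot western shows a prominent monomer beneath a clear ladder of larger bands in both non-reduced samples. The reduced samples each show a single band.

With this much cysteine, my first question is whether the blot can register a change. If both samples were wholly oligomeric, one could carry many more crosslinks and still look the same, and I would have to compare them across increasing amounts of reductant. But the pilot has prominent monomer and visible oligomer in both conditions. Any further recruitment of subunits will shift signal up the ladder, so an ordinary non-reducing comparison will do the job.

First, I will thaw all six samples together and bring them to the same protein concentration. Each gets one aliquot in SDS buffer without reductant and one in the reducing buffer used for the pilot. I will heat them all identically.

Next, I will load the two storage conditions next to each other for each batch. The reduced aliquots can go on a second gel, so that reductant cannot diffuse into the lanes I care most about. Both gels need a size marker, and I will leave the wells attached during transfer in case anything large is stuck there.

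Then I will take an exposure in the linear range, subtract background, and draw the same monomer, dimer and oligomer boxes on every lane. My number is oligomer/(monomer + dimer + oligomer). I will check that the reduced aliquots collapse again, which tells me that the ladder depends on disulfides and lets me see whether either buffer lost protein during storage.

Finally, I will subtract the pH 6 fraction from the pH 8 fraction for each batch, plot the three differences, and give their mean with a confidence interval. Three batches will leave a small effect uncertain, and I should say so. The spare material is best spent on repeating any poor transfer. My report will state how much of the detected protein runs as oligomer after each kind of storage.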